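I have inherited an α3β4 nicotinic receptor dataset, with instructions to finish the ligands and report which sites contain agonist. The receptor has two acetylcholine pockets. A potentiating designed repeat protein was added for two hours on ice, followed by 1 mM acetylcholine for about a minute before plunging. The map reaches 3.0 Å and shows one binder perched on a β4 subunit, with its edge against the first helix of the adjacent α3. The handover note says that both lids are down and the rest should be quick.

My first impulse is to put acetylcholine in both sites, since there was plenty and nothing covers either entrance. But the binder had a two-hour head start, and a potentiator stabilizes the shape that agonist normally produces. If it pulled a lid down over nothing, acetylcholine may never have got in.

So which lid could it pull? Each pocket gets its loop C from an α3. That little helix contact could tip its α3 enough to close the pocket some distance away. I will go through the whole footprint for other small contacts, but my working expectation is one full site at the free α3 and one possibly empty site at the contacted α3.

To judge that fairly, I need a reconstruction with no symmetry imposed and a model with no borrowed ligands. I will adjust the display until acetylcholine is strong at the free α3, then move across without touching the slider. If the side chains there are blurrier, a missing ligand tells me little.

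I also want tilt angles and lid distances relative to agonist and antagonist complexes, ideally solved with a functionally silent binder. They get their own table, because even a perfect match to the agonist complex cannot tell me what is inside.

The real test needs fresh grids, identical except that acetylcholine goes in first, with the timings written down. Filling under that order alone would suggest that the binder had locked it out. If both orders leave a hole, I must consider competition, negative cooperativity or inadequate resolution. I will ask for binding and washout data too, though positive coupling would not guarantee a filled pocket.

I should word the report cautiously. The idea has little evidence behind it and is less plausible if this binder lets go quickly or a minute suffices for equilibrium. If I see nothing, I will write "no detectable acetylcholine," which allows for low occupancy.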